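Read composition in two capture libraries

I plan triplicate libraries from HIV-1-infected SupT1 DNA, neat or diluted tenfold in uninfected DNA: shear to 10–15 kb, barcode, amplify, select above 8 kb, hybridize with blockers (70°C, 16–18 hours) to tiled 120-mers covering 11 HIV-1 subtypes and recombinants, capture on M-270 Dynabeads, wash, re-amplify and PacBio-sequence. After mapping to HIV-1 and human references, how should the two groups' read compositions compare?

Your probes will meet far more endogenous retroviral DNA than HIV-1, so it is worth asking whether they also capture HERV-K and its relatives. Stable binding at 70°C needs a substantial stretch of closely matched sequence. HIV-1 and these elements share recognisable protein motifs but little sustained nucleotide identity, and adding HIV-1 subtypes does not close that gap. Endogenous retroviruses make up roughly 8% of the genome, so many long background reads will contain some, but selective enrichment is unlikely.

The beads and the captured DNA can also retain unwanted fragments, through surface sticking or through pairing between adapters or repeats in human flanks. Blockers and washes reduce this without eliminating it. As a rough illustration, one provirus per cell is only one or two parts per million of the DNA, so even 100,000-fold enrichment leaves mostly human-only reads. Re-amplification can then equalise library yields, but it cannot restore the proviral molecules removed by dilution. These effects set the purity and duplication rate without reversing the comparison.

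You should see a higher HIV-1 read fraction in the neat libraries, and more human-only background in the diluted ones. For equal input, the ratio of HIV-containing to human-only reads should fall roughly tenfold: for example, 20% on target would become about 2.4%, and 50% about 9%. The diluted libraries should also contain about a tenth as many unique proviral molecules. Count reads joining HIV-1 to human flanks as on target. The remaining human reads should be broadly scattered in both groups, without notable enrichment at endogenous retroviruses.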